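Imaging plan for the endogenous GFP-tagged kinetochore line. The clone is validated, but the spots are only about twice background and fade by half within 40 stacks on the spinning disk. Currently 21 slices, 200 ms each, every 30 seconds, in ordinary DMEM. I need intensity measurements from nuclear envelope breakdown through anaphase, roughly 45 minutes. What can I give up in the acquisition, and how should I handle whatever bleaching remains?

Give up time resolution first, then slices, and keep the exposure, since the spots are already dim.

1. Image every two minutes, or every minute if your protein changes quickly.
2. Take about 13 slices at 0.5 to 0.6 µm spacing, and measure only kinetochores fully inside the stack. At two-minute intervals, that uses about a sixth of your current light, predicting 20 to 25% bleaching overall.
3. Switch to FluoroBrite with serum and glutamine to lower background.
4. Try 2 by 2 binning if the resulting pixels stay around 130 nm or smaller, and spend any gain on lower laser power.
5. Find prophase cells by transmitted light or low-dose SiR-DNA, and make sure the laser is off between exposures.

Measure integrated spot intensity on raw images and subtract local background. For bleaching, fit an exponential to each cell's total GFP signal, after subtracting background estimated from untagged parental cells, and divide by that curve normalized to its start. Don't fit the kinetochores themselves or use histogram matching, since either can erase real changes. If total signal is too weak, derive the curve from MG132-arrested metaphase cells imaged identically.

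To validate the correction, compare corrected metaphase intensities with cells imaged only once at metaphase. Also check that time to anaphase matches cells followed by transmitted light alone, because a delay means you still need less light.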